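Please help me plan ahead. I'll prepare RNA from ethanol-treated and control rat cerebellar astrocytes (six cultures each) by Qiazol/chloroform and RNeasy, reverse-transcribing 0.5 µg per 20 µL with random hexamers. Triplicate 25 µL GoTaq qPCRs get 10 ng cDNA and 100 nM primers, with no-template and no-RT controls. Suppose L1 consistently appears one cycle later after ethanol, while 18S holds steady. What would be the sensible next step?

Let's start with the size of the shift. With efficient amplification, one extra cycle for L1 and none for 18S means about half as much L1 message relative to ribosomal RNA. At 90% efficiency, we would still get about 0.53.

Could carried-over phenol, guanidine or reverse transcription reagents cause that delay? Our cDNA represents 25 ng of RNA per µL, so 10 ng is only 0.4 µL in a 25 µL reaction, a roughly sixtyfold dilution after column cleanup. The treatment ethanol is removed with the medium and washes, and both groups meet the same extraction reagents. An inhibitor would have to track treatment across six cultures and halve the apparent L1 while sparing 18S. Assays can differ in sensitivity, but that combination is unlikely here.

We might also ask whether 18S is so abundant that its steadiness is uninformative. It will cross threshold early, but with the baseline set before its rise, it should still register a twofold input difference. Equal RNA inputs give us further reassurance.

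Assuming clean negative controls and the usual specificity and efficiency checks, we should read this as roughly a 50% reduction in relative L1 mRNA and move on to its biological consequence. The sensible next step is to measure L1 protein by immunoblot in matched cultures, at the same exposure and a later time to allow for turnover. A dose and time series can follow. Nothing here calls for repurifying the RNA or troubleshooting inhibition first.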